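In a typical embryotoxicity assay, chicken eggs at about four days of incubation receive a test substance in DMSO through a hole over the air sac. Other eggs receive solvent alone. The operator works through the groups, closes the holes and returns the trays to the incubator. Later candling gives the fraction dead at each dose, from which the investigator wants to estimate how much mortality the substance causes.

Each egg spends an unrecorded interval standing blunt end up after injection. Since the young embryo floats uppermost, it then lies beneath the air sac, probably exposed to concentrated solvent. A few such minutes are said to cost lives, although controlled evidence is lacking.

Call that interval t. Assuming independent causes of death, write survival as S = B × U(t) × C(d), where B is baseline survival after solvent injection, U is the chance of surviving the wait, and C is the chance of surviving dose d. Dividing treated by control survival gives C(d) × U(t treated)/U(t control). Unequal waits therefore masquerade as an effect of the substance. Equal but long waits cancel, yet still waste embryos in every group. Bringing t close to zero solves both problems.

The procedure follows directly. Have molten paraffin ready, inject a single egg, seal it and turn it horizontal within seconds, before starting another. Interleave groups, and keep the eggs horizontal throughout subsequent incubation. Compare solvent controls with uninjected eggs to see what handling losses remain.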